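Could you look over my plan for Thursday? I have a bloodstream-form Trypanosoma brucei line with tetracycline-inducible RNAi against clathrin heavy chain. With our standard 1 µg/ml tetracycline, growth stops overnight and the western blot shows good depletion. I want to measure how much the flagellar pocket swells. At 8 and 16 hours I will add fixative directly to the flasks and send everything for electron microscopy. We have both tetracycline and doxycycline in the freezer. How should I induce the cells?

Most people would reach for the standard 1 µg/ml tetracycline, and for your experiment that is the right choice.

That dose becomes a concern when cells must recover after the inducer is removed. Drug carried through the wash could keep RNAi running and make a temporary arrest look permanent. For such work, you would titrate doxycycline around 300 pg/ml and take the lowest concentration that fully stops growth. Your cells, however, are fixed in their induction medium. Nothing depends on switching RNAi off, so finding a minimum dose would gain you nothing.

1. Split a log-phase culture, grown with tetracycline-free serum and the usual selection drugs, into induced and uninduced flasks for each time point.
2. Add 1 µg/ml tetracycline to the induced flasks and an equal volume of solvent to the controls.
3. Just before each fixation, count the cells and take a sample for blotting to confirm depletion in this batch.
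4. Fix as planned, and measure pockets in coded images against the time-matched controls.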